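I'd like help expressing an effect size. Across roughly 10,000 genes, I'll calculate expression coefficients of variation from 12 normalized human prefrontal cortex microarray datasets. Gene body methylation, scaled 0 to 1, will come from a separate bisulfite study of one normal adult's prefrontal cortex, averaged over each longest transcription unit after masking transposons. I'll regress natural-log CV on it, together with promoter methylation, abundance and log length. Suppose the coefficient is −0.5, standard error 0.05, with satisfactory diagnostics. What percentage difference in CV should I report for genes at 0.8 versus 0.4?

The methylation value begins in one adult's cortex, so differences between people are left behind. For that to change the slope materially, donor-specific deviations would have to be substantial compared with differences between genes. Gene body averages pool many CpGs and are highly similar among normal adults in the same tissue, so another donor should give nearly the same ordering and spread. Random deviations would only weaken the slope slightly. Masking then discards transposon CpGs, which defines the predictor as methylation of the remaining transcription unit without changing its scale.

The expression value passes from tissue RNA through hybridization and normalization into a CV, losing cell-to-cell variation and gaining some measurement error. Intensity-dependent error could imitate a methylation association, but abundance is in the model and the diagnostics are satisfactory, leaving little reason to expect a large distortion.

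Finally, the contrast of 0.4 multiplied by −0.5 gives −0.20 in log CV, and exp(−0.20) is 0.82. The coefficient's 95% limits, about −0.60 and −0.40, give ratios of 0.79 and 0.85.

The figure to report is an approximately 18% lower CV across datasets at methylation 0.8 than at 0.4 (95% confidence interval about 15% to 21%), as an association adjusted for promoter methylation, abundance and length.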